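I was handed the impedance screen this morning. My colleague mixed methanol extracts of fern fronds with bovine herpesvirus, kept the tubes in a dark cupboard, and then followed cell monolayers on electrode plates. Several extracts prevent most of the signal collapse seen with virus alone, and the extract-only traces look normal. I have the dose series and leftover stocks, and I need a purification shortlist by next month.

Green fronds make me suspect pheophorbide A. Mere traces of that chlorophyll product could preserve these monolayers despite the cupboard, and electrodes cannot tell me what protected them.

I need its mass fraction in each stock, from standard-calibrated HPLC at 650 nm. Multiplying by dose gives the concentration delivered. Since other labs' findings vary, I'll check pure pigment on our electrodes under identical conditions and use its curve to predict each extract's protection. Predictions near 100% mean I must dilute. My shortlist will contain strong protectors whose measured-minus-predicted protection clearly exceeds the uncertainty.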